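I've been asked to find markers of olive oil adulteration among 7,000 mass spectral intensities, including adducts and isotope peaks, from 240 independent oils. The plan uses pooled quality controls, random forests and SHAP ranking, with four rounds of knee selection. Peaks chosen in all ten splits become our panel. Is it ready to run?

The panel is an intersection, so it can only shrink with each split. Wherever measurements can stand in for one another, different samples may favor different representatives, leaving good predictions with little overlap.

One compound gives me several such peaks. If they take turns falling below the knee, I'll lose the compound entirely, and AUC won't warn me.

With microbiome features, SHAP can empty a consensus list that averaged Gini keeps populated. Findings vary among labs, and for spectra this is only a suspicion, but I want it tested before signing off.

I'll average normalized Gini over 20 forests per split, varying seed and validation subset, and compare its selection frequencies with SHAP's on the same splits. I'll also keep all four rounds. Should adulterated oils prove easy to recognize, pruning could shed useful peaks at no cost in accuracy, so a tiny panel will send me back to rounds one and two.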